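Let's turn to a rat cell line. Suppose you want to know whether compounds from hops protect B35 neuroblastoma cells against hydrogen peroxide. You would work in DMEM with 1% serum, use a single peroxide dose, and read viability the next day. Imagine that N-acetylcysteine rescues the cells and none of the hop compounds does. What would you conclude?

You could say only that you detected no protection in that medium at that injury level. Here is why. In differentiated human SH-SY5Y cells, carnosic acid protects in Neurobasal/B27 but comes out negative in low-serum DMEM, where the same peroxide dose causes roughly half the viability loss. N-acetylcysteine succeeds in both. That pattern isn't established for B35, but if it carries over, you would throw away real protectants while your control looked perfect.

So, a day before treatment, divide your cultures between your DMEM and serum-free Neurobasal-A with 0.4% antioxidant-free B27. Run several peroxide doses for 24 hours, with and without each compound, and add 5 µM carnosic acid as a reference. Include vehicle-only, compound-only and cell-free wells. Measure viability and lactate dehydrogenase leakage.

In each medium, divide the improvement over peroxide alone by the gap between uninjured and peroxide-only wells, then multiply by 100. Now the crucial part: compare those percentages, with confidence intervals, at doses causing equal damage. Any hop compound that protects in either medium stays in your project.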